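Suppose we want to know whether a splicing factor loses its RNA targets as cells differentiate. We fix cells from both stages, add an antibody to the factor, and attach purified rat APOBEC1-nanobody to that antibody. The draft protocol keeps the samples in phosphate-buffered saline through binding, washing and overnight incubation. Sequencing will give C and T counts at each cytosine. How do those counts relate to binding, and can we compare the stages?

Each edited molecule yields a T read, so the edited fraction is f = T/(C+T). In a simple model with little editing, f ≈ p × k × t + b, where p is occupancy by tethered enzyme, k its rate, t time and b background.

The difference between stages is therefore about Δp × k × t. If k approaches zero, even a large change in binding disappears. Saline risks exactly this. On test RNA, expect only about 25% editing overnight in low salt at 37 °C, and none visible by Sanger sequencing at 75 mM NaCl or 25 °C.

Untethered enzyme adds to b, so k should be small until washing ends and large afterwards. Inhibition is reversible, which gives the procedure. Bind and wash in ice-cold saline, rinse twice in cold low-salt buffer, and incubate overnight at 37 °C in about 20 mM total NaCl. Compare stages using clusters shared by three replicates, after subtracting buffer-only clusters.

Salt sensitivity is not consistent across laboratories, so first check k by editing a test RNA at 20, 50, 75 and 150 mM.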